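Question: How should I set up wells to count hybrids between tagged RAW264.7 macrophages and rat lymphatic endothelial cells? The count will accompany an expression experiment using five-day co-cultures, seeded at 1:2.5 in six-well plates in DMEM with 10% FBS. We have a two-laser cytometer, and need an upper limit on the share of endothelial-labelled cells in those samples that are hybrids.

Best answer: Engulfed cells can masquerade as hybrids, but an overcount still gives you a valid upper limit.

Measuring a stress-associated behaviour in pampered cells might look more troubling, since it usually understates what they can do. Serum-rich medium does keep fusion low in this pairing, possibly by removing a stress cue, and it will very likely do so in your wells.

That becomes an error only if you extend the count to other conditions. You are asking about samples that will themselves grow in serum, so any suppression belongs in the answer.

Just plate sister wells in the same DMEM with 10% FBS, feed them identically and harvest on the same day. Report double-positives as a percentage of live single cells carrying the endothelial label.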